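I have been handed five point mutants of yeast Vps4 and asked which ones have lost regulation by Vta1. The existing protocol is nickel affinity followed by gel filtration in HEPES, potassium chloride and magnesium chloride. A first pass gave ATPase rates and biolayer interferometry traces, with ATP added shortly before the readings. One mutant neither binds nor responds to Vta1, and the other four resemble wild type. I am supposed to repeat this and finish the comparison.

There is no nucleotide in any of those purification buffers. Identical handling looks fair, but AAA-ATPase variants can differ in how they tolerate its absence. My unresponsive mutant might work if purified differently, and the four normal ones could be hiding defects. A few minutes in ATP cannot be trusted to undo that history. Nor does agreement between the assays reassure me, since both used the same protein.

The essential change is to divide all six cell pellets, wild type included, before lysis. One half gets the existing buffers. The other gets 1 mM ADP in every buffer through gel filtration, with magnesium and everything else unchanged. Then I will do the following.

1. I will record both yields. Improvement with ADP is a warning, although a good yield does not clear a mutant.
2. I will measure protein by Bradford, because ADP absorbs ultraviolet light.
3. I will divide buffer ADP by the dilution factor to get carryover. My 25-fold dilution leaves 40 µM, so I will bring every assay to that level to separate history from direct inhibition.
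4. I will report specific activity alone, specific activity with saturating Vta1, and their ratio. A high basal rate can shrink the ratio by itself.
5. I will measure binding for both halves with matching ATP in samples and running buffer, watching dissociation for failure to release.
6. I will compare each mutant with wild type from the same condition, across independent preparations.

Defects present both ways are more safely blamed on the mutation. If either half binds, the mutant can bind, and I will report both outcomes with their conditions and check them against its behaviour in yeast.

The evidence for this effect is narrow, so I will pilot wild type and the unresponsive mutant first. I cannot assume that ADP gives the more physiological protein, and any mechanism must wait for folding, assembly and bound nucleotide measurements.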